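A histologist would naturally assume that mounting a frozen section on glass keeps its cells in place. Macrophages lining the cavities of the embryonic mouse brain, however, have no surrounding tissue to restrain them. They shift during processing, leaving the lining falsely sparse.

Makers of medicated patches meet something similar. A silicone adhesive, cured alone and pressed onto an acrylic drug layer, can stay behind when the patch is pulled off, probably because set silicone never wets and grips the acrylic. In each case, a later step asks more of an attachment than it can bear.

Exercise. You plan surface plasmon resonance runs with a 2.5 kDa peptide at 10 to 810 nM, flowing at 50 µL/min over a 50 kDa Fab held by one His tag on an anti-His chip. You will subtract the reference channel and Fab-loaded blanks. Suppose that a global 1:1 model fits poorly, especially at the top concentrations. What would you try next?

Solution. The Fab corresponds to the cells or the silicone, and the tag to their weak foothold. The disturbance is peculiar to this system: peptide binding itself seems to free some Fab, so even loaded blanks underestimate the loss. One Fab weighs as much as twenty peptides. Its loss brings the plateau early, distorting ka, and should inflate kd. You might wrongly infer a complicated binding mechanism.

The other cases call for better anchoring, but here you can try reanalysis first. Look for association that peaks and falls, or tails below zero, and rule out binding to the reference. Then cut each association curve before its downturn and fit R = Req × (1 − exp(−kobs × t)). The slope of kobs against concentration gives ka. Obtain kd separately from an exponential decay with an unconstrained offset. If the residuals curve or the estimates move with the fitting window, repeat using biotin capture.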